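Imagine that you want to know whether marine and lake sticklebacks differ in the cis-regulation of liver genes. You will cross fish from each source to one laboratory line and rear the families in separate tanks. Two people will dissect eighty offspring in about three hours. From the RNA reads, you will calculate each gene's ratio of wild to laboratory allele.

Which tank do you net first? It is tempting to finish the marine crosses and then start the lake crosses, trusting the laboratory allele as an internal control. But that control removes only things that multiply both alleles by the same amount. In field-grown hybrid maize leaves, a minority of genes, still numbering hundreds, shift their ratios with sampling order inside about ninety minutes. We don't know whether timing or location drives it, and it isn't established for fish liver, so you interleave and check.

Put marine and lake tanks side by side in randomised blocks and work along the rack, with each dissector handling both kinds. Write down the order, time, dissector and tank position. Plot source against order and position to confirm overlap. Then model each log2 ratio on source, block, dissector and a cubic in order for each dissector, weighting by read-count precision and allowing for fish sharing a family. Count the genes associated with order as well as those associated with source.

Accept differences that survive this as evidence of divergence in liver under your rearing conditions. If all the marine fish went first, call the result confounded and repeat it interleaved.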